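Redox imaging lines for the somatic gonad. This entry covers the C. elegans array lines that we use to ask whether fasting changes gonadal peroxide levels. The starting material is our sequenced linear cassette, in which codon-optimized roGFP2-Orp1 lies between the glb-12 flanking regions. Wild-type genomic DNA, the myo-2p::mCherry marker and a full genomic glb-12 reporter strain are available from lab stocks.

1. Amplify and purify three short genomic fragments spanning glb-12 intron 1, introns 2 plus 3, and intron 4. The cassette alone lacks these native introns, which its flanks require for somatic gonad expression. Synthetic introns do not meet that requirement. Use all three fragments, because the responsible intron is unknown.
2. Combine each fragment at 2–6 ng/µL with cassette at 50 ng/µL and marker at 2.5 ng/µL, and inject. Recloning is unnecessary, presumably because the molecules join into one array. Reduce any carrier to allow for the fragments.
3. Make parallel lines without fragments. The improvement has not been quantified, so you need your own baseline.
4. Inspect the somatic gonad in at least ten animals from several lines, alongside those controls and the genomic reporter. Marker fluorescence does not establish gonadal expression.
5. Measure fed and fasted animals only when that tissue is clearly fluorescent, because mosaic animals may lack the array there.
6. If you move to single-copy insertion, place the introns inside the insert, since separate fragments will not accompany it.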